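When does a correction create an error?

On exon arrays, splicing is inferred by subtracting a whole gene's expression change from that of each segment, or exon. If the software exaggerates only the whole-gene change, too much is subtracted, and exons in rising genes falsely appear skipped.

In yeast, a protein's DNA binding is mapped by fusing it to a cutting enzyme, with free enzyme as the denominator. A mutation can increase the free enzyme's cutting, so binding seems to fall although it persists. Each correction trusts a term that moves unexpectedly.

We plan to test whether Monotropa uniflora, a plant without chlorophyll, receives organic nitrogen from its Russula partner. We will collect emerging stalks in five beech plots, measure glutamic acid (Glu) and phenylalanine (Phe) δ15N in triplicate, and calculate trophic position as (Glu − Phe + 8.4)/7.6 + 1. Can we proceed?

This formula also trusts its correcting term, and any rise there is deducted from the answer.

| Case | Signal | Correction | False reading |
|---|---|---|---|
| Array | Exon change | Gene change | Skipping |
| Yeast | Fusion | Free enzyme | Lost binding |
| Plant | Glu | Phe | Autotrophy |

Only the arithmetic is shared. The plant's behaviour is known from measurements, still few: Phe ends up 11–20‰ above the fungus while Glu hardly shifts. Expect a position near or below 1, where a fungus-feeder should score about 3 or more.

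Revise the plan first:

- Add several autotrophs per 2 × 2 m plot, and Russula tissue.
- Subtract each reference from the plant, separately for Glu and Phe.
- Infer support for uptake when both enrichments exceed the variation among autotrophs, and Phe outgains Glu relative to the fungus.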